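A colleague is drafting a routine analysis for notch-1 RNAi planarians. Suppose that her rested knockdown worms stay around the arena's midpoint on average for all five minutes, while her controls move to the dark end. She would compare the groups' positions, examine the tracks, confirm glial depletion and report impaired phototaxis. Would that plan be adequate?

The usual concern in reviewing such a plan is an overlooked defect. Schmidtea mediterranea depleted of glia through Notch pathway RNAi ordinarily do quite well when rested, and only fall far behind controls after 20 minutes of shaking under direct light. A reassuring baseline would therefore call for that challenge and a second assay.

In the case she supposes, the knockdowns are already at chance while resting. The impairment is in plain view, and shaking is unnecessary for detecting it.

Her direct comparison with controls is the right test, because merely failing to differ from the midpoint would not establish a difference between groups. She should include all worms that never reach the dark. Her inspection of the tracks is useful too, since an average near the middle can come from animals that hardly move or from animals that wander both ways. Speed and heading will distinguish these.

She should go ahead with the rested analysis and report the result as a phototaxis defect of notch-1 knockdown animals.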